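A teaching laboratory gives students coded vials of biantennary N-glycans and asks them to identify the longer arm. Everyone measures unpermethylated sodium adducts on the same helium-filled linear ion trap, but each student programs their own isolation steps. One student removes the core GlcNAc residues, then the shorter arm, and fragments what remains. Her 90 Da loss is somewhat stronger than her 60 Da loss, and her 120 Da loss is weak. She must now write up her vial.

The cross-ring losses of a sodiated, 1→6-linked reducing hexose depend on how the ion was made. Losses of 60, 90 and 120 Da usually run about 5:3.5:1, but run about 4:6:1 when the last cleavage took the 3-arm off a 3,6-branched mannose.

**Does her tallest peak show that the 3-arm is longer?**

It does not. A 1→3 linkage requires a 90 Da loss at least five times as strong as each of the other two. By her route, a modest lead is what a longer 6-arm should give.

**Could she subtract the usual 1→6 pattern to reveal a second isomer?**

That would mislead her, because the reference belongs to another route. Even a pure isomer would leave about 30% of its cross-ring signal looking like 1→3.

**What should she measure before submitting an answer?**

She should return to the intact glycan, remove the shorter arm first and remove the core last. A shift to about 5:3.5:1 supports a longer 6-arm, although it cannot exclude a minor isomer. The ratios rest on little evidence, so she should also run a known standard in both orders.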